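How can a questionnaire miss a change that people really feel? When your visible hand and a rubber one are brushed together, both can seem touched and both can seem yours. A wrong-sided rubber hand weakens ownership but largely spares touch, so averaging the ratings can hide the effect. Blending unlike responses makes a specific change look slight, which brings me to your project.

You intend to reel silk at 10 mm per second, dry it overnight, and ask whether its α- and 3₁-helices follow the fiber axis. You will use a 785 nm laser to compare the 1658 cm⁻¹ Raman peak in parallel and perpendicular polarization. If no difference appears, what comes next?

Your peak is the averaged questionnaire, and the helix types are its two items. Matters may be worse for you, because calculations give the aligned types opposite polarizations. They can probably erase each other's signal altogether, leaving you to report disorder in an ordered fiber.

Since you can't score them separately within that peak, widen the fit to 1150–1750 cm⁻¹ and examine 1266, 1241 and 1416 cm⁻¹. Remember that 1241 also responds to β-sheets. Clear polarization at 1266 and 1416 would point to oriented helices, probably of both types. Please describe them as consistent with random only if these bands, too, are convincingly isotropic.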